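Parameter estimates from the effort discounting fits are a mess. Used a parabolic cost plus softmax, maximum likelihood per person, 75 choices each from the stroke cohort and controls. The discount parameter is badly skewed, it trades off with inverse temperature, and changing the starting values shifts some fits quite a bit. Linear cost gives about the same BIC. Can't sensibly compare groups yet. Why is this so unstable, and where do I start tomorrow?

The likeliest problem is that many people's choices don't pin down both parameters. The softmax sees inverse temperature multiplied by the value difference, so when reward has little influence, only the product of temperature and discounting is well determined. Someone who nearly always accepts, or switches perfectly cleanly, also leaves a flat stretch of likelihood, and the optimiser stops wherever it happens to. The skew itself is normal for a positive parameter, and the tied BICs just mean your data can't distinguish the cost shapes.

Start tomorrow by plotting each person's choices against effort and reward, marking the unstable fits. Then scale effort and reward to run up to 1, fit both parameters on the log scale, and use 20 to 50 random starts. Different estimates with nearly identical likelihoods mean the data are uninformative. Different likelihoods mean the optimiser was stalling, and keeping the best run fixes that.

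Next, fit a hierarchical model in Stan or similar, with weakly informative priors and separate group means and variances for both log parameters. Partial pooling steadies the poorly constrained people, and you can estimate the group difference directly, which is better than testing shrunken individual estimates. Keep the parabolic cost if that was your plan, and report linear as a sensitivity check.

Before trusting the result, simulate about 100 people on your actual 75 trials and refit them. I'd want true and recovered log discounting to correlate at around 0.8, and a simulated group difference in temperature alone should not reappear as one in discounting. If the model misses people who accept or reject across the board, try a bias term. Also check that effort was scaled to the tested hand's maximum, since weakness after stroke can pass for discounting.

If recovery stays poor, use a mixed logistic regression with effort, reward, their interactions with group, and random slopes. That still gives you a defensible comparison, and the next study can use a staircase to put more offers near each person's indifference point.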